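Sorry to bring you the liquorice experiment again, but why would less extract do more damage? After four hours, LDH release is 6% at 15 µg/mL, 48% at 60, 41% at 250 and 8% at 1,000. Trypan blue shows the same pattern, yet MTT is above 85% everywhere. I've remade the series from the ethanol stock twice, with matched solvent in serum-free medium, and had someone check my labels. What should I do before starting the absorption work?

Treat the damage at 60 and 250 µg/mL as real, since LDH and trypan blue agree. The likeliest explanation is that 1,000 µg/mL exposes the cells to less free toxic material. Ethanolic liquorice extracts contain poorly soluble, membrane-active flavonoids such as glabridin, which can be carried down in a precipitate or trapped in aggregates with glycyrrhizin as the concentration rises.

The MTT result shouldn't overrule the leakage, because polyphenols can reduce MTT directly and cells can keep reducing it for hours after their membranes are damaged. LDH inhibition could also flatter the top dose, though it wouldn't explain the trypan blue.

I'd spend a day or two on these checks:

- Incubate all four doses without cells for four hours at 37 °C, look for haze or deposits, and spin at about 15,000 g for 15 minutes. Read absorbance at 370 nm before and after spinning, where a percentage loss that rises with dose indicates precipitation. Compare the supernatants by HPLC. Smaller late-eluting flavonoid peaks at 1,000 than at 250 would support this as the cause.
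- Dilute the whole 1,000 preparation fourfold and sixteenfold, keeping ethanol matched, and put it on cells. Returning toxicity would suggest reversible trapping, which can happen even in a clear solution.
- Run MTT with extract but no cells, and add each dose to a cell lysate before measuring LDH. These reveal false colour and enzyme inhibition, respectively.

Then test 2, 4, 7.5, 15, 30 and 60 µg/mL in the exact buffer, cell format and exposure time planned for absorption, with vehicle and full-lysis controls. Longer exposures can bring on damage at lower doses. Drop MTT, read upward from the lowest dose, and accept only tested doses below the first failure, which probably means 15 or less. A reasonable pass is dye exclusion matching vehicle and LDH release under 10% of full lysis after subtracting vehicle. Measure LDH in the absorption wells too. If you use inserts, also confirm that TEER and Lucifer yellow passage match vehicle, because a leaky monolayer looks like good absorption.

If that dose is too low to measure, concentrate the receiver samples or use LC-MS. Failing that, try a higher dose for one to two hours and recheck integrity. I wouldn't use 1,000 even though it looks harmless, as you don't know what dose the cells actually receive, and spinning out any precipitate won't fix that.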